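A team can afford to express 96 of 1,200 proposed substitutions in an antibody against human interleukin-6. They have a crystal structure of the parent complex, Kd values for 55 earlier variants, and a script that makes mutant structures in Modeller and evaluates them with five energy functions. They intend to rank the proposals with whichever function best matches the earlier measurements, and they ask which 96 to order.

A score computed on a model carries the errors of both the scoring function and the builder. Write it as

S = aΔG + f + b + e,

where ΔG = RT ln Kd, a is a scale factor, f is the function's own error, b is the builder's error shared by all models of that variant, and e varies between models. Assuming independent terms, averaging n models gives this correlation across variants:

r = a·SD(ΔG) / √[a²Var(ΔG) + Var(f) + Var(b) + Var(e)/n].

Averaging shrinks only the last term, and b can survive a close template, minimization and side-chain repair. With one builder, f and b are indistinguishable, so the script could discard the best function. Changing builders exposes the difference, whose size must be checked for each system.

Therefore, build about 20 models of the parent and each measured variant in both Modeller and Rosetta, with identical template and minimization. Correlate each function's averages with ΔG. Compare builder–function pairs by bootstrapping variants, and confirm the winner on variants held out beforehand. Rank the 1,200 proposals with that pair, then order 96 diverse high-ranking candidates, because individual predictions will often fail.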